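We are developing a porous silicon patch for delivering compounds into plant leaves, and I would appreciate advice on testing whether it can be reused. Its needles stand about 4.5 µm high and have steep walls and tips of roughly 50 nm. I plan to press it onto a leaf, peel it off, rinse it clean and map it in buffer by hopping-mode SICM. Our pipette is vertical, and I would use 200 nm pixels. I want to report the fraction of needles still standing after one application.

The standard approach is to count peaks in a top-down scan and treat the gaps as lost needles. Its flaw is that clean, upright porous silicon needles of this geometry give no peaks at that pixel size. Needles that look bent or broken can appear, so you might count casualties while overlooking survivors.

Here is how I would run it.

1. Keep an unused patch from the same batch as your reference. Choose fields that have had no vertical scanning, since damage by the pipette has not been ruled out.

2. Mount the pipette at about 33° above the patch, with its hopping axis at the same angle. This matters more than anything else, because it makes standing needles visible. Accept the additional noise.

3. Estimate clearance as height divided by the sine of that angle. For 4.5 µm needles, use hops longer than 8.3 µm.

4. Estimate shadow length as height divided by the tangent, which comes to about 7 µm. You will see only faces directed towards the pipette, and one row may conceal the lower shafts of the next. Record hidden positions as unscored.

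5. Perform slope correction, followed by rotation, before classifying anything. Otherwise healthy needles will resemble steps. Use electron microscopy for borderline shortening, as the processed heights may not be exact.

6. Confirm that the reference shows its needles, then divide the standing needles on the used patch by the positions you could score. Compare that fraction with the reference.

Should a vertical mount be unavoidable, try your settings on a spare clean area of known height, aiming for pixels of at most 25 nm and the lowest stable current drop. Compare it with untouched neighbours by electron microscopy. Keep those precise settings if the needles register fully and survive, and tilt if they are absent, short or damaged.

For your reuse decision, take the survival fraction from the angled scans.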